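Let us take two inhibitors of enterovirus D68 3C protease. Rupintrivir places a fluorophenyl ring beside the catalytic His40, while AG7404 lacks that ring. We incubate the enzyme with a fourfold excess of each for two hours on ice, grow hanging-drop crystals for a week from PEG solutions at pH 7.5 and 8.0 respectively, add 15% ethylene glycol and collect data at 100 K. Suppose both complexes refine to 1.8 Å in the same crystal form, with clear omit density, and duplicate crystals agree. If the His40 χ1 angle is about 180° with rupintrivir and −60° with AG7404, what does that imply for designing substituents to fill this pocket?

We should treat the pocket as adaptable and design against both His40 conformations, using the rupintrivir structure for bulky P2 substituents and the AG7404 structure for smaller ones. The roughly 120° change is a distinct rotamer switch, well resolved at 1.8 Å and reproduced in the same crystal form. Could pH explain it? Half a unit shifts the protonation ratio only about threefold, and a histidine with a pKa of roughly 6 to 7 is mostly neutral in both solutions, so a clean switch is unlikely on that basis. The adjacent fluorophenyl ring provides a direct steric explanation. We can therefore pursue ring-sized substituents that would appear to clash in the AG7404 structure.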